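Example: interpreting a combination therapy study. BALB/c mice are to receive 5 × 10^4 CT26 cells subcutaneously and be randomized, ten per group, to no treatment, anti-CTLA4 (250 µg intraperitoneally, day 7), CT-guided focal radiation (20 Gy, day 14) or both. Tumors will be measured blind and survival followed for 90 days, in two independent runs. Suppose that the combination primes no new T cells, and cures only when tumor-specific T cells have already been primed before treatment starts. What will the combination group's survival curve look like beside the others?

Your prediction turns on whether these mice already have primed T cells by day 7. With no vaccination in the protocol, it is tempting to treat them as naive and expect no cures. But injecting a CT26 suspension is itself an immunization. Some cells die, the needle causes inflammation, and dendritic cells carry antigens such as the gp70-derived AH1 peptide to the draining node. A week is enough for priming, and CT26 is immunogenic in BALB/c mice.

Could 5 × 10^4 cells be too few? It is a modest dose, but the growing tumor keeps supplying antigen, and the response only needs to exist for treatment to build on it. Progressive growth in untreated mice does not imply its absence. Anti-CTLA4 can relieve suppression of those T cells, while 20 Gy reduces the tumor burden and makes the remainder easier to attack.

I would therefore expect the combination curve to separate from the others and settle on a substantial plateau through day 90, plausibly with most mice cured. Untreated mice should reach endpoint at roughly three to five weeks. Anti-CTLA4 alone should give a modest delay with occasional survivors, and radiation alone a clearer delay followed mostly by regrowth.

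That result would look just like treatment priming new immunity, even though it relies on immunity created by implantation. To distinguish the two, measure AH1-specific cells before day 7 and test whether preventing priming at implantation removes the cures, using an intervention that has worn off before therapy.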